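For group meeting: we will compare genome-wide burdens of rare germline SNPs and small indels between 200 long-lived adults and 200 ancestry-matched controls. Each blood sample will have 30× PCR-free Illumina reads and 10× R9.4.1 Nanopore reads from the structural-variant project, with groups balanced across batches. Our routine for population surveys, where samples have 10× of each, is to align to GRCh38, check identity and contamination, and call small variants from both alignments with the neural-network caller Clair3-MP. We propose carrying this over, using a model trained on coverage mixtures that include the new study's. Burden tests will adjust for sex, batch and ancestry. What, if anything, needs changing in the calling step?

I am counting rare non-reference calls per person, mostly heterozygous, so both false calls and missed alleles enter the burden directly. Identity, contamination and ancestry are covered, and balanced batches protect against a spurious group difference. The model has seen this coverage mixture, so training mismatch is not my worry either.

What do the Nanopore reads contribute, though? At 10× Illumina, a heterozygote averages five alternate reads, and Poisson sampling leaves about 12% of sites with two or fewer. A second platform has plenty to rescue there, which explains our routine. At 30×, the average is fifteen and that fraction falls to about 0.004%. Across well-mapped sequence, the reason for combining platforms has largely disappeared.

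Meanwhile, R9.4.1 reads still bring systematic errors, especially homopolymer indels, where PCR-free Illumina is much cleaner. A suitably trained network may learn to discount them, so I cannot assume that the combined calls would be worse. But discounting them mostly returns me to the Illumina answer, and any errors that leak through matter disproportionately once I filter down to rare variants. Balancing the groups spreads that noise evenly without removing it.

Long reads could still recover variants in duplications where short reads fail. Those calls would rest on about five noisy alternate reads, however, which is weak support for a singleton, particularly an indel. I would rather define the burden over reliably callable sequence and state that limit. That leaves little expected gain from combined calling, for extra computation across 400 genomes and an additional source of error.

I will propose calling SNPs and small indels from the 30× Illumina reads alone with a short-read caller, keeping the Nanopore data for structural variants.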